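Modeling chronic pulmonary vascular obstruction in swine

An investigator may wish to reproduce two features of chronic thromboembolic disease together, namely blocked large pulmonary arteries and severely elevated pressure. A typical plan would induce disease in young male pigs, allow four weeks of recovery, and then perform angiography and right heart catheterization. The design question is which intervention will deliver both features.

Long strands of silk form plugs with fibrin in large pulmonary arteries, and those arteries remain obstructed four weeks after embolization ends. In young, uncastrated male Landrace × Large White pigs of 25–30 kg, this alone brings mean pulmonary pressure to approximately 50 mmHg. Combining clot, microspheres, drugs or ligation therefore complicates a task that one material accomplishes.

The animal is ventilated on room air at normocapnia. Size 0 strands, each 15 cm long, are flushed separately through a pulmonary artery sheath with saline from a 10 mL syringe. Three weekly sessions, usually of 15–30 strands, address the left, right and left sides, with the right cranial lobe artery spared.

Delivery ceases once mean pulmonary pressure exceeds 40 mmHg in the first session, 45 in the second or 50 in the third. Falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion requires an earlier halt. Roughly a quarter of animals may die nonetheless.

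Research on organized thrombus or overt right heart failure needs a different preparation. For severe hypertension with proximal obstruction, choose silk alone.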